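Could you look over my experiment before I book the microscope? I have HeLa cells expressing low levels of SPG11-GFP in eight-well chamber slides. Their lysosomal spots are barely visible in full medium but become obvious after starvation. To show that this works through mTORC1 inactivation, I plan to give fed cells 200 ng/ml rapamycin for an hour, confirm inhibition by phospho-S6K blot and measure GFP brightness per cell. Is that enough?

The detail that matters is that your rapamycin goes onto fed cells, where the Rags are holding mTORC1 on lysosomes. The drug can trap it there, whereas starvation releases it. Expect SPG11 recruitment to drop below your fed baseline, even though both treatments reduce phospho-S6K. The imaging evidence supports that direction but gives no precise size.

1. Record activity, Rag state and location separately. Vehicle should give active mTORC1, GTP-loaded RagA and lysosomal mTOR. Starvation should give low activity, GDP-loaded RagA and dispersed mTOR. Drugs should give low activity with RagA still GTP-loaded and mTOR still lysosomal. Base your prediction chiefly on location.

2. Run vehicle, starvation, rapamycin and 250 nM Torin1 side by side for an hour. Stain GFP, LAMP1 and mTOR, and confirm that mTOR spreads out with starvation but remains in spots with both drugs.

3. Make room to see a decrease. Boost those barely visible spots with an anti-GFP antibody. Include RagC knockdown or an hour of 100 nM wortmannin as your floor, and check that vehicle is clearly above it.

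4. Replace brightness with spot counts, since SPG11 released into the cytosol can make a cell look brighter and seem to confirm your expectation. Apply one threshold everywhere and keep cells with no spots. In each replicate, divide the treated mean by the vehicle mean. Expect values above one for starvation and below one for the drugs.

5. Probe the cause by repeating the drugs after RAPTOR knockdown, which clears mTORC1 from lysosomes. If trapped mTORC1 excludes SPG11, the loss should disappear. This rescue has not been established.

Describe competition as a possibility. RAPTOR knockdown alone does not visibly boost recruitment of SPG11's partner SPG15, GDP-locked RagC recruits SPG15 and mTORC1 together, and direct Rag binding is unproven. Keep your conclusion to this complex, cell line and duration, since TFEB, for instance, accumulates on lysosomes with Torin1.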